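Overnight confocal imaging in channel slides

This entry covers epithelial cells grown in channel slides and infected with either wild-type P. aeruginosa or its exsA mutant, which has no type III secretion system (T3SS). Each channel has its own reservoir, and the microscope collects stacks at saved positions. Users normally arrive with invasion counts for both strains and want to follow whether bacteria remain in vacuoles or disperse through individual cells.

1. Give wild type a T3SS-promoter GFP reporter. Sharing arabinose-inducible GFP between strains can suppress wild-type secretion and spread, making it resemble the vacuole-bound mutant.
2. Give the mutant inducible GFP, because the reporter requires ExsA.
3. Pilot both labels in wild type and compare spread, since the evidence covers only one background and construct. Also compare density-normalized gels of precipitated supernatants after 2 mM EGTA, with and without the inducible plasmid, each with and without arabinose. Viability checks can miss impaired secretion.
4. Infect at a multiplicity of 10. At 3 hours, introduce 200 µg/mL amikacin to kill external bacteria, with propidium iodide to flag dead cells.
5. At 3.5 to 3.75 hours, supply only mutant channels with that medium containing 1% L-arabinose, diluted from 10% stock, so survivors light up.
6. Collect stacks hourly from 4 to 20 hours. Score location in invaded, dye-excluding cells, ignoring brightness because the promoters differ.
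7. Report wild-type results as covering T3SS-expressing bacteria, because dark vacuolar bacteria are missed. Inside/outside antibody staining of parallel fixed channels reveals the rest.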